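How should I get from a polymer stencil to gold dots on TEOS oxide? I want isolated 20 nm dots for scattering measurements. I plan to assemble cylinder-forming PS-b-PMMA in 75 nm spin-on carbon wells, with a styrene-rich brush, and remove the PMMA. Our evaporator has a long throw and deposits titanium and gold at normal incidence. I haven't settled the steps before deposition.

Sidewall shadowing is what most readers will think of, but your evaporation geometry keeps that small. Look instead at the wells, whose sides and bottoms differ chemically beneath a shared coating. If their preferences stay different, chains can stack flat across the bottom and leave a blind pore. Your metal would land on polymer and leave with the stencil, which would look like poor adhesion.

A styrene-rich brush can give PS-wetting carbon alongside PMMA-wetting TEOS, possibly because it grafts less densely on oxide. That floor recruits its own PMMA, and the attached PS seals off the cylinder with a plug tens of nanometers deep.

Before depositing anything, measure the residue in a developed well by cross-sectional TEM. Remove it with directional oxygen plasma, timed as thickness divided by in-hole rate, plus overetch. Then section another well to confirm bare oxide, an acceptable diameter and enough stencil height for lift-off.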